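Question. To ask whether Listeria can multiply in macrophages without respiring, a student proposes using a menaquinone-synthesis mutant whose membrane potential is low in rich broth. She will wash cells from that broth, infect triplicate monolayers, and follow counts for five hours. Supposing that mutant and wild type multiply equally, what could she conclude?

Model answer. The assay is brief enough for a state acquired beforehand to last throughout it. Rat fat illustrates such persistence: its hormone response in culture depends on the hour of collection and whether the donor had fasted.

Here the bacteria probably bring menaquinone from the broth. An amount inadequate there may suffice in macrophages, so growth attributed to life without respiration could still depend on it. She could conclude only that no defect appeared with this preculture and duration.

Normal growth cannot establish dispensability until carryover is excluded. She should repeat the assay over more generations, pre-growing both strains in defined medium with limiting (about 25 ng/ml) or ample menaquinone, each tested with and without add-back. Failure of the depleted mutant alone, reversed by add-back, would indicate a hidden requirement.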